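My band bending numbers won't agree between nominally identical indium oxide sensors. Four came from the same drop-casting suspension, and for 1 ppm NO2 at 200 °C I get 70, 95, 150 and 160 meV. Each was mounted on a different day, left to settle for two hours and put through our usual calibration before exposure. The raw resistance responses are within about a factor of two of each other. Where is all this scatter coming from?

I suspect the calibrations. At 200 °C, a twofold difference in response corresponds to only 28 meV in a simple barrier model, against your 90 meV spread. Reprocess all four with one common slope. If they tighten up, the calibrations are adding the scatter, probably for these reasons, in order:

1. The baseline was still drifting, since two hours is short at 200 °C. Settle overnight, until drift is below about 2 meV per hour.
2. Residual humidity varied between days, adding dipole shifts. Log the outlet dew point and start at the same value.
3. Probe height, position or tip condition changed. Fix the geometry and check against gold at each mounting.

Then remount one sensor on three days. If it repeats well, compare the four films for thickness and cracking.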